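Native ion mobility mass spectrometry is meant to report how compact a protein is. Its ammonium acetate buffer is supposed merely to carry the sample. Yet at higher concentrations the buffer's ions screen the attraction between oppositely charged parts of a disordered protein, which spreads out, so that compact forms become scarce.

When an expected state goes missing, the reason may thus be a plentiful component of the solution, whose small effects have become large.

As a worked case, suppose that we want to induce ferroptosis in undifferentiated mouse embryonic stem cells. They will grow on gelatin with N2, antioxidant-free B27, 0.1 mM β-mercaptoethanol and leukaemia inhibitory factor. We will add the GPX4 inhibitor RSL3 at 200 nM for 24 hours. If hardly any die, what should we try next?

The missing state is now ferroptotic death, and β-mercaptoethanol (BME), like the buffer, is easily taken for granted. In motor neurons it can block RSL3 killing despite antioxidant-free B27, probably by scavenging radicals, so acting downstream of cysteine supply does not put a drug beyond its reach. We might abandon a sensitive line as resistant.

Findings are mixed across laboratories, and these are different cells, so test the suspicion directly. Wash sister cultures into media with and without BME, and apply RSL3 diluted in the same media, twofold from 2 µM to below 1 nM, for 24 hours. Use separate vehicle wells to check that removal is tolerated. If BME is responsible, omitting it should lower the EC50, and 1 µM ferrostatin-1 should rescue the cells.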